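Can a correction make a measurement worse? Biochemists often catch one protein with another fixed to beads, then divide the catch by the bait recovered. But sometimes more bait survives washing when its partner binds. Poor binders then get a smaller divisor and look better than they are. Any correction can mislead when its reference varies in a way nobody allowed for.

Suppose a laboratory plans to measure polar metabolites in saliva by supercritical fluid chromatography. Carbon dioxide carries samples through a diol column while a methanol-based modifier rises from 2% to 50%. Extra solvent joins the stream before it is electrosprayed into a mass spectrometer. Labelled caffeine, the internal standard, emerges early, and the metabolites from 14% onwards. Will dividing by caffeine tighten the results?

Caffeine, like the bait, is supposed to register only disturbances that also affect the target, yet it is measured under conditions of its own. In a stream rich in carbon dioxide, peak areas can jump about, probably because the spray pulses. This can occur even with the extra solvent, and with every peak arriving on time. Whereas the bait pushes results one way, caffeine scatters them. A metabolite repeatable to 5%, divided by a standard varying independently by 15%, ends up at about 16%.

The practical step is to give up the very low start and begin a few points below the first metabolite's requirement, here at about 10%. Evidence for this is limited, so the laboratory should compare six injections of spiked saliva at each setting, looking for steadier caffeine areas with the metabolites still separated. If caffeine now washes straight through, or division still adds noise, it should choose a standard that emerges among the metabolites.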